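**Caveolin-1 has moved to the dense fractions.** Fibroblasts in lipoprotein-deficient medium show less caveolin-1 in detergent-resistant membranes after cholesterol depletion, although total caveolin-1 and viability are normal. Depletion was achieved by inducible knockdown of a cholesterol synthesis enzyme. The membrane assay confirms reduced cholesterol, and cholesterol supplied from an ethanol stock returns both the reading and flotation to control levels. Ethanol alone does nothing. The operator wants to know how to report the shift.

Report it as evidence that flotation depends on cholesterol. Rescue is ambiguous after cyclodextrin treatment, which can pull out phosphatidylcholine and sphingolipids that added cholesterol may then substitute for. That behavior varies between labs and should be checked whenever you use that reagent.

Here, cholesterol was lowered through its synthesis and the cells never met cyclodextrin, so such extraction cannot explain the shift. Proceed normally. Divide buoyant caveolin-1 signal by the signal in all fractions, compare control, knockdown and rescue across independent repeats, and present the cholesterol values alongside.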